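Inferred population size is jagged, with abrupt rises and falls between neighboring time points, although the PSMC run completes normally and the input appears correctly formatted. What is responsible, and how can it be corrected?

Usually this is overfitting: there are too many free time intervals for the recombination events available. Run 100 bootstraps, since spikes that move between replicates are noise.

1. If they move, merge intervals with -p, for example replacing "4+25*2+4+6" with "4+13*4+8". Aim for at least ten inferred recombinations per interval.
2. If there is one large recent peak, compare the unsplit leading "4" with both "2+2" and "1+1+1+1". Splitting can create false peaks as well as remove them, so choose for each genome the pattern that minimises single-interval spikes.
3. If spikes persist, suspect bad heterozygote calls. Check for roughly 18x coverage or more, keep sites between a third and twice the mean depth, and exclude repeats, sex chromosomes and short scaffolds.

PSMC always draws steps, so modest ones are normal, and the smoothest curve is not necessarily correct. Interpret only features that span several intervals, survive different interval patterns and, ideally, appear in a second individual.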